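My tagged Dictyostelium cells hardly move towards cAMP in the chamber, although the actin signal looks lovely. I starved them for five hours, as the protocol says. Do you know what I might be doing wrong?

My best bet is that the cells aren't aggregation competent yet. Five hours is only a guide, and tagged strains often lag. Ready cells are elongated and tend to join head to tail.

The quickest test is to develop the parental strain alongside yours, try both in the chamber at five, six and seven hours, and put some of each on non-nutrient agar, where streams should appear by about eight to ten hours.

1. If the cells stay unpolarised and stream late, fix development first. Harvest axenic cultures below about 4 million cells/ml, wash twice in development buffer, and shake at 20 million/ml at 22°C. After one hour, pulse with 50 to 100 nM cAMP every six minutes for four to five hours. If they grew on bacteria, wash until the supernatant is clear, since leftover food delays development.

2. If both strains stream on time but ignore the chamber, suspect the gradient. Try freshly diluted cAMP at 1 µM in the source, and use a fluorescent dye to check for flow or mixing. Plate sparsely, because crowded cells degrade your cAMP and release their own, and allow 10 to 15 minutes for attachment.

3. If only the tagged cells fail, even with longer development, suspect the reporter. A lovely signal can mean enough actin probe to impair movement. See whether dim cells move better, and if so, reduce selection or pick a dimmer clone.

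4. If they move in transmitted light but stop during fluorescence imaging, reduce the power and take frames every 10 to 15 seconds. Keep the stage near 22°C too, as they are sensitive to both light and heat.

Competent cells should manage roughly 10 µm per minute. If yours still don't, thaw a fresh vial and try a micropipette containing 10 µM cAMP, whose steep gradient should attract them within minutes.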